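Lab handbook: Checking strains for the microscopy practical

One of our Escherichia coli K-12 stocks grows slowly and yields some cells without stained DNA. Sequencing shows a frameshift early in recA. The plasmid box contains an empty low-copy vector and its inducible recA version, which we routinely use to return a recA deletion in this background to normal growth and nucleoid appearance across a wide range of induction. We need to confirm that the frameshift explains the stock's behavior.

The useful detail is that this plasmid already corrects a null in the same background at widely differing expression levels. Added copies can mislead when function depends on a narrow protein balance, as is suspected for P. aeruginosa parB. There, even normal-looking blots can accompany failed segregation, and the native locus needs restoring. Here, dosage tolerance is established, so use ordinary complementation.

1. Transform both the stock and its parent with each plasmid. The empty vector controls for the burden of carriage and selection.

2. Grow independent transformants with the usual inducer concentration, and harvest them in the same medium and phase, because culture conditions influence nucleoid counts.

3. Record growth and score coded, DNA-stained slides, so that expectations cannot steer the counting. Start with about 1,000 cells per strain, and count at least 5,000 to support full recovery, since empty cells should then be rare.

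4. Attribute the defects to loss of RecA if the recA plasmid restores parental behavior and the empty vector does not. That result answers the question without chromosomal repair.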